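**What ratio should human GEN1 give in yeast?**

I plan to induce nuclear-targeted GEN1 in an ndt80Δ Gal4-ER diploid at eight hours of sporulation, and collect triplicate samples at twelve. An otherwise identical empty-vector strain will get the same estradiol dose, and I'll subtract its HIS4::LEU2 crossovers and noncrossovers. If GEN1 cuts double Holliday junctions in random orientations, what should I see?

**Best answer**

Most people would ask whether the hormone itself alters recombination, but both strains receive it, so that is covered.

I would look at what keeps moving during those four hours. A control with an active production line is a fair baseline only if the treatment leaves that line alone. If the treatment intercepts its precursors, you deduct product that the treated sample never made by that route.

Deleting NDT80 stops meiotic progression, but double-strand breaks continue, and noncrossovers keep accumulating. GEN1 would probably cut some of the early intermediates headed that way, making your noncrossover deduction too large. Constitutively active Yen1, its unbiased yeast relative, appears to add almost nothing but crossovers in these conditions. I would therefore suspect a ratio well above one, even with random cutting.

To see the true ratio, halt new breaks after junctions have built up. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, give 1 µg/mL rapamycin at about seven hours, and induce about an hour later. A rapamycin-only culture should show flat junction and product levels. If it doesn't, check depletion and induce later. Then compare the rise in crossovers with the rise in noncrossovers inside the induced culture, where random cutting should give about 1:1.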